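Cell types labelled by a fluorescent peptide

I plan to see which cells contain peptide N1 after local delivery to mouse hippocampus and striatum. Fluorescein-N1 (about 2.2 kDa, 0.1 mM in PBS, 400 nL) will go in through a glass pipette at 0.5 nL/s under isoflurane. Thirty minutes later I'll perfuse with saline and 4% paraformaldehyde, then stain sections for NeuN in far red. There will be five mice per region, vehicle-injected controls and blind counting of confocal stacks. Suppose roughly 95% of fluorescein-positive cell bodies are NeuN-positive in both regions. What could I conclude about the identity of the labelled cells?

You could conclude that the cell bodies containing detectable label 30 minutes after delivery are overwhelmingly neurons, in both hippocampus and striatum. NeuN marks most neurons in these regions, its far-red signal is well separated from fluorescein, and confocal stacks let you assign both signals to the same cell. Vehicle controls account for autofluorescence, while blind counting in five mice per region gives you a sound estimate, provided you treat each mouse as one replicate.

A peptide that enters cells might also make their membranes leaky or alter their synaptic input, but that would have to change how they are identified to affect this result. Altered electrical behaviour will not make a glial cell express NeuN within half an hour. If anything, injury weakens NeuN staining, which would lower your neuronal percentage, and at 95% there is little room for that to have happened. Such effects would matter for recording from the labelled cells, but they do not undermine identifying them in fixed tissue.

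Report that approximately 95% of fluorescein-positive somata were NeuN-positive in each region, with the variation between animals. The remaining 5% or so could be non-neuronal cells or neurons with weak NeuN staining. The figure describes the make-up of the labelled population, so the fraction of all local neurons that took up the label would be a separate count.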